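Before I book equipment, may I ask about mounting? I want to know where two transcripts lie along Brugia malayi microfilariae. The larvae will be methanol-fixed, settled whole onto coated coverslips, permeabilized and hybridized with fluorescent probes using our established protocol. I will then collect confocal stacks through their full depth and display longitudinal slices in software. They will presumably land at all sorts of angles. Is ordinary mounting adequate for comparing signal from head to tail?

Yes, ordinary mounting is right for this experiment.

Special preparation becomes worthwhile when a blade has to cut intact lengthwise sections from a thin filarial worm frozen in OCT. For methanol-fixed adult pieces, re-embedding onto flattened OCT makes those sections easier to obtain, according to practical experience rather than measured yields. It probably helps by laying the worm parallel to the cut, though it might instead give the tissue better support.

Your larvae stay whole, and your slices are made in software. A stack through the full depth contains the entire animal whatever its angle, so tilt cannot remove part of it from the data. No blade passes through the tissue, so there is no need to support it against tearing. Neither explanation applies to your samples.

Settle the larvae on the coverslips, hybridize and mount them as your protocol directs. Then acquire the stacks, trace each larva's midline and compare the two probe signals along that line from head to tail.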